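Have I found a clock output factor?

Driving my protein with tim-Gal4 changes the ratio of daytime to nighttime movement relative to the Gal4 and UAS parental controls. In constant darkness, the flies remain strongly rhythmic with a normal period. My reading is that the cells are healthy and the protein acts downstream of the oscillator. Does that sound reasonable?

Only one of your genotypes makes a Gal4-driven protein, and it is the one with the phenotype. Unrelated proteins expressed with tim-Gal4 can produce this same pattern of shifted activity and intact rhythms, so your parental controls leave specificity open.

Run matched UAS-lacZ and UAS-luciferase lines with that driver, beside your overexpressors and every parental control. Calculate (D − N)/(D + N) from each fly's mean day and night activity. Propose an output role only if your protein consistently differs from both unrelated proteins in direct tests, as well as from its parental controls.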